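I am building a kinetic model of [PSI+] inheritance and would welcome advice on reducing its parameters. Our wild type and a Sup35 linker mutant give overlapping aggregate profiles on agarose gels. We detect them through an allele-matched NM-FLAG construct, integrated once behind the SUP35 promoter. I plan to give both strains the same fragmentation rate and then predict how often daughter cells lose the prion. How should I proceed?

Hold off on sharing that rate. NM-FLAG can hide the enlargement caused by poor fragmentation, despite its matched allele, native promoter and single copy. Your predictions would inherit that error.

First, measure profiles in strains without the construct, at matched Sup35 abundance, and fit the model to those. Should you need FLAG, place it in full-length Sup35 and verify on one gel that any untagged difference survives with similar direction and magnitude. Fragments do not always mislead, but your present profiles constrain only cells that contain one.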